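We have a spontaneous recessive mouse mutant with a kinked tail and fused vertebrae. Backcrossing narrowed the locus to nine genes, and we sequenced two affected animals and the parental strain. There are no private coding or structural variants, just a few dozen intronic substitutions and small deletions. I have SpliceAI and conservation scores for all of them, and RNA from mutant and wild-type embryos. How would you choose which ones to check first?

I would make three lists and test from each.

Let the first hold your strong SpliceAI predictions, which can catch pseudoexons and other splice defects.

Build the second without those scores. A broken branchpoint can score little or nothing, beyond the reach of any useful cutoff. Gather measured and predicted mouse branchpoints 3–100 nucleotides before acceptors, and select variants altering the branchpoint or either of the two bases before it. Mind the gene's orientation and every base a deletion removes. Lead with complete motif deletions and branchpoint or −2 changes, favoring introns with a single site. Conservation may raise a candidate but should never eliminate one.

The third is for changes that make a fresh acceptor dinucleotide between the branchpoint and the usual acceptor. Include weak sites too.

Keep the lists apart when assigning RT-PCRs, and use primers that reveal both exon skipping and long retained stretches of intron. Many candidates will be negative. The ranking is borrowed from human variants, so see whether it finds published mouse alleles of both kinds before relying on it.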